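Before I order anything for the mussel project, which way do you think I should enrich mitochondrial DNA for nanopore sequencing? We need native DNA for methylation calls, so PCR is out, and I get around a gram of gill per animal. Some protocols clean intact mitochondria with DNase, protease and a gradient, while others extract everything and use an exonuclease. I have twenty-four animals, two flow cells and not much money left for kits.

I'd use crude mitochondrial pellets plus DNase, skipping the protease and gradient. It's cheap and retains nicked or broken mtDNA inside the organelles.

- Homogenize fresh gill in cold buffer, made roughly seawater strength with sucrose for marine mussels. Clear twice at 800 g, then pellet at 10,000 g.
- Digest with about 100 µg/mL DNase I plus magnesium for 30 minutes, stop with excess EDTA, wash and extract.
- Use rapid barcoding, which opens circles without PCR, with twelve animals per flow cell.

For frozen tissue, choose gentle total extraction plus Exonuclease V, since damaged mitochondria admit DNase. Before buying barcodes, test two spare animals for yield and mitochondrial to nuclear ratio by qPCR. Include an amplified, unmethylated control in sequencing, since false calls can rival real mtDNA methylation.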